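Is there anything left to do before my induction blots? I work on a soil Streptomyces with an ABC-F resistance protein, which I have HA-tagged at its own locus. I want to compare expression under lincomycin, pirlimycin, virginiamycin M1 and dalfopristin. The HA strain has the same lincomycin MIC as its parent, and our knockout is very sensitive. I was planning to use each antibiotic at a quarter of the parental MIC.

The cost of a tag can differ between drugs that share a binding site. Resistance to one may be untouched while resistance to a near relative drops about eightfold, so your lincomycin result cannot vouch even for pirlimycin. The evidence for this is too narrow to say how common it is, but a few plates will settle your case.

1. Run the parent, HA strain and knockout in parallel against all four antibiotics. To economise, give each strain its own concentration range and keep every drug.

2. Expect the HA strain to match the parent or fall below it. Ideally, cover the knockout's MIC through twice the parent's in doubling steps. Otherwise, centre about fourfold under the parent and extend at least 32-fold under.

3. For each drug, divide the parent MIC by the HA MIC to get the loss, and the HA MIC by the knockout MIC to get the remaining protection. Believe a twofold difference only if it repeats.

4. Keep the strain if it is clearly protected against all four, even if it is weaker than the parent. Eightfold over the knockout is a rough guide, not a validated threshold. Rebuild it if it approaches the knockout or you need to measure native activity.

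5. Replace your planned doses with fractions of the HA strain's MICs, because a quarter of the parental value could stop growth. Run growth curves and blots over a series for each drug. Induction can peak at just a few percent of the MIC and fade as growth slows, so go below 1%.

6. Compare any later mutants of this strain with the HA strain itself, and report the tag's cost drug by drug.

An impaired protein may also shift the induction curve. If you want to describe the native dose response, check transcript levels in the untagged parent.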